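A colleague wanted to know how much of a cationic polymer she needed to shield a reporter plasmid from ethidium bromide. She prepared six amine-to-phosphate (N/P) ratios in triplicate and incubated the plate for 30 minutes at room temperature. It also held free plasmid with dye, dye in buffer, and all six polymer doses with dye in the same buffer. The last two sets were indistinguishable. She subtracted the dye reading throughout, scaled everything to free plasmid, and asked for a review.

Most people would start by subtracting a single dye-only background, as she did, and on this plate that is correct.

That calculation fails when the polymer itself dims ethidium. Some copolymers of poly(N-isopropylacrylamide), PEG and polylysine can remove about a quarter of the dye's fluorescence without any DNA. The dye-only value is then too large a background, and DNA that is still accessible can appear fully shielded. Each polymer dose needs its own blank in that case.

Her plate already settles the question. At all six doses, under the conditions used for the samples, polymer with dye read the same as dye in buffer. There is no measurable quenching to correct, so she can finish as planned.

1. Average the dye-only wells to obtain B, and average the free plasmid wells to obtain D.
2. For each polyplex reading S, calculate relative fluorescence as 100 × (S − B)/(D − B). Subtract this from 100 to obtain the percentage exclusion.
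3. Plot the mean and spread of each triplicate against N/P, and find the lowest ratio at which the curve levels off. If it is still falling at the highest dose, extend the series, including the DNA-free wells.
4. Run samples from either side of that ratio on an agarose gel to confirm that the plasmid is retarded.
5. Report the values as relative dye accessibility, and mention that the polymer did not alter the dye background over the range used.

These percentages do not give the fraction of plasmid left uncondensed. If she needs to know how compact the particles are, she should measure them by light scattering. Her subtraction stands, and the plate does not need repeating.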